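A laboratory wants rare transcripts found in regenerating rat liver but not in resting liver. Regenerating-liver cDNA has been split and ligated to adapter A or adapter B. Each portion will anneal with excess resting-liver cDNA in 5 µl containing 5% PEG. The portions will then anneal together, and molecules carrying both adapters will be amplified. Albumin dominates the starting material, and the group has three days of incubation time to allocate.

Start from the fate of one fragment. Its single strands disappear according to dC/dt = −kC², where k is the reassociation constant. For abundant fragments, C approaches 1/(kt₁) after a first step of length t₁, regardless of starting abundance. Waiting thus evens out abundances while the driver captures shared sequences.

However, A–B hybrids form only after pooling, at a rate proportional to k₂[A][B], where k₂ is the effective second-step constant. Substitution gives an initial rate proportional to k₂/(kt₁)². Merely extending t₁ therefore starves the productive reaction. The equation predicts a smooth decline, but PCR has a detection floor, so beyond roughly 18 hours the library can disappear altogether.

The remedy is to increase k₂ through crowding. Run the first step for about 45 hours at 68 °C, pool without denaturing, and raise PEG to 15%. Mass balance gives the stock volume as V × (target − current)/(stock − target), so 10 µl needs 2.9 µl of 50% stock. Anneal for 24 more hours, dilute, fill in and amplify.

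These timings are not established across tissues. Try shorter first steps too, with and without extra PEG, checking yield and marker enrichment.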